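Cells built to report through TLR4, the endotoxin receptor, can stay quiet in a protein preparation that strongly stimulates monocytic cells. The preparation probably contains bacterial lipoproteins, which act through a different receptor and so escape the test.

BioID mapping has a similar gap. It detects a protein's neighbours by tagging them with biotin, but some neighbours barely take the tag, perhaps because few lysines are accessible. Each method sees only those positives that have a second property.

**Worked case**

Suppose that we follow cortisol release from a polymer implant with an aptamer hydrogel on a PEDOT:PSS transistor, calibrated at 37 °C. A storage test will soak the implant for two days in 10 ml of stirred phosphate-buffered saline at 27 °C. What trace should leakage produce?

Here, too, detection takes more than the event of interest. Bound cortisol, being neutral, probably registers only by reshaping the DNA, much as a contaminant must engage TLR4 or a neighbour take biotin. Without that movement, a leaking implant would appear sound.

In these sensors the second property varies with temperature, so leakage at 27 °C could give the calibrated response, its opposite, or a flat line despite binding. Find out by adding known cortisol concentrations, 15 minutes apart, at temperatures from 18 to 37 °C, including 27 °C. Use triplicates and a nonbinding control. Convert the storage trace only with the signed 27 °C curve, and change aptamers if that curve is flat.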